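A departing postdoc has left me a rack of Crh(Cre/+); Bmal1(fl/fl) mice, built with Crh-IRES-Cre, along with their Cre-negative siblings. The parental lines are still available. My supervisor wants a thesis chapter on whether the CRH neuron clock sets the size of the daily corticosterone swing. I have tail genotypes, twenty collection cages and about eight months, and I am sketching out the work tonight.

Most people would put the existing mice straight into collection cages. I would risk a false negative that way, because a single Cre copy can leave paraventricular CRH neurons with BMAL1 and the hormone rhythm unchanged. A Cre-positive tail sample does not show protein loss.

These animals will be my breeders. Intercrossing them gives one Crh(Cre/Cre); Bmal1(fl/fl) knockout in four pups, identified by having the knock-in Crh band without the wild-type band. From the parental line I will raise Crh(Cre/Cre); Bmal1(+/+) mice to test whether two insertions cause trouble themselves. If they do, I cannot use this design.

Not every lab sees the same thing, so my first litters go to CRH and BMAL1 co-staining, comparing one copy with two.

Once deletion is confirmed, I will collect four-hour fecal samples for three days in constant darkness. Each mouse's daily amplitude is its mean at circadian times 10–18 divided by its mean at 22–6. I expect roughly a halving, though I would need local manipulation to assign it specifically to the paraventricular nucleus.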